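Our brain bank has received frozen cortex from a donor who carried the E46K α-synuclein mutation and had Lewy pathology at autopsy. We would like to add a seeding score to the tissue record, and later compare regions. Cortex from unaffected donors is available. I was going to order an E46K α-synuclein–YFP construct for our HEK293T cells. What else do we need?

Order a small panel of full-length reporters: E46K, the E46K,A53T double mutant, wild type and A53T. Matching the donor's genotype does not guarantee detection. A reporter has to take on the seed's fold, and it probably also has to aggregate faster than cell division dilutes it. Adding the accelerating A53T mutation can reveal mouse-derived E46K seeds that E46K alone misses. Whether that holds for human tissue is unknown, and the mechanism is unproven, so let a pilot decide.

Choose a piece of cortex with aggregates confirmed by phosphorylated α-synuclein staining and a blot for insoluble total α-synuclein. Recombinant fibrils are no substitute, since they can seed reporters that brain extracts cannot. Apply this extract and the unaffected extracts to all four lines. About four days later, divide total aggregate fluorescence by cell count, and compare each line with its own unaffected baseline.

Score the remaining regions using the line with the clearest separation. If none responds, record that aggregates are present but these reporters did not detect seeding.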